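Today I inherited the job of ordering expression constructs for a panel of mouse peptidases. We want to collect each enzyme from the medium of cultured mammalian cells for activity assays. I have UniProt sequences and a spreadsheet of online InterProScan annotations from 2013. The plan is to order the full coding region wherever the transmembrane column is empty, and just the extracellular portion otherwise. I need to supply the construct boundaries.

That spreadsheet was filled by a service that probably returned stored matches whenever it recognized a UniProt sequence. At the time, those queries could lose their transmembrane predictions without warning, reportedly owing to licensing, while a single residue change brought them back. All my inputs are at risk. If I miss an anchor, the enzyme may stay on the cells while we harvest the medium.

So the order waits until I have run TMHMM and SignalP directly on the unmodified sequences. Until then, each empty cell means undetermined, including in the signal peptide column.

I will also compare termini with transcripts and homologs, since a truncated entry could hide an anchor. Then I can set boundaries. An N-terminal helix may be a signal peptide that I need to keep. A C-terminal helix beyond the catalytic domain suggests ending the construct before it. Complete proteins with a signal peptide and no anchor remain full-length candidates.

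I know of no measured failure rate, but comparing fresh predictions with the spreadsheet will show which rows need correcting.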